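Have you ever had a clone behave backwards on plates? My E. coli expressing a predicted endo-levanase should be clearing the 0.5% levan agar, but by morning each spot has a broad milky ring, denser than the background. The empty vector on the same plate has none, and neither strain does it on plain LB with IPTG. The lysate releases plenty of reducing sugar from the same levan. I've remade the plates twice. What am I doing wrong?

Probably nothing. Partial digestion by an endo-levanase can make high-molecular-weight levan agar cloudier, so even a very active clone may give a milky ring, with clearing only where digestion goes further. Shorter chains may aggregate and scatter more light, though that is unproven. Your ring needs both insert and levan, and the lysate is active, so I'd provisionally score it as positive and stop remaking plates.

To confirm, cut small plugs from the ring, distant agar and beside the empty vector. Melt them at 100°C and run 0.5 µL of each on silica TLC with levan, fructose, 1-kestose and nystose. Intact levan stays at the origin. A ladder of oligosaccharides only in the ring supports endo activity, while fructose alone suggests an exo enzyme. If it stays ambiguous, run a liquid digestion time course on TLC.

To see it without cells, spot 10 µL each of active, boiled and empty vector lysate on 0.5% dialysed levan agar in 50 mM phosphate at pH 6, without nutrients. Include tenfold and hundredfold dilutions of the active lysate, incubate at 30 to 37°C, and photograph against black at 4, 24 and 48 hours. The strongest spot may develop a clear centre with a cloudy border.

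If the ring holds no oligosaccharides, the cells may be fermenting released fructose and the acid precipitating impurities. A drop of bromocresol purple will turn yellow if the ring is markedly acidic, and 100 mM MOPS at pH 7 should suppress it. If your levan carries substantial sucrose, new polymer synthesis is an outside possibility, and dialysing the levan would prevent it.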